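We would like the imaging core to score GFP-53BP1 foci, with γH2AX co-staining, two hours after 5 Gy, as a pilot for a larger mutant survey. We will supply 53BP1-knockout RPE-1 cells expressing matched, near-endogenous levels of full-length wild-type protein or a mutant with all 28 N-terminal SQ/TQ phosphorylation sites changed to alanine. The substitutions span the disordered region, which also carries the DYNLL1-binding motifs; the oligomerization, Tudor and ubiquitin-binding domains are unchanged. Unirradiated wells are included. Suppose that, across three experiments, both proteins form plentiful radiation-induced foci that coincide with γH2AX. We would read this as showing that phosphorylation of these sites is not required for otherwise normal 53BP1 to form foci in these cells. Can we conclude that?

The first thing I'd wonder is whether the mutant could get a lift to the breaks. 53BP1 oligomerizes, so a defective version could ride along with normal protein, but these are knockout cells. Excess protein might force recruitment or form condensates, but the levels are matched and near endogenous. And aggregates wouldn't be expected to appear after irradiation and coincide with γH2AX.

Then there's the GFP, which can dimerize weakly. Could that stand in for something the mutant has lost? Its self-affinity is roughly a hundred micromolar, and the protein keeps its own oligomerization domain along with both chromatin-reading modules. The tag adds little to that and has no affinity of its own for damaged chromatin.

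The alanines deserve more thought, because they remove hydroxyl groups as well as preventing phosphorylation. DYNLL1 motifs typically contain a TQT sequence, so changing TQ sites could weaken DYNLL1 binding and the extra oligomerization it provides. But which way would that push the result? It would hinder recruitment. If the foci disappeared, we couldn't tell lost phosphorylation from lost DYNLL1 binding. If they form anyway, the protein has managed without those phosphates despite a possible second handicap. Could alanine instead mimic the phosphorylated state? It supplies neither the charge nor the group that phospho-binding partners recognize, so that isn't a credible rescue.

Finally, two hours after 5 Gy could hide slower recruitment, and foci can form without recruiting RIF1 or PTIP. That would matter for a claim about kinetics or repair, but you're only asking whether foci form.

So yes, that result would support your conclusion that phosphorylation of these 28 sites is not required for 53BP1 to form radiation-induced foci in these cells. I'd send the pilot to the core as planned.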